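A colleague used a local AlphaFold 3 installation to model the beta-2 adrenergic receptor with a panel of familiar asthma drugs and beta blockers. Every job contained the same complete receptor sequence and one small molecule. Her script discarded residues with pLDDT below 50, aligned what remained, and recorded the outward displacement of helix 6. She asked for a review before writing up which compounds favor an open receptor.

Most reviewers would first try a stricter confidence filter, but no filter can undo what happened during prediction. This receptor has a long disordered C-terminal tail, which AlphaFold 3 may lodge in the vacant G protein site. Helix 6 could then be displaced to accommodate the tail, whichever drug is present. Her script would remove the evidence while retaining the displacement. Using one sequence throughout offers no guarantee, because insertion might vary with the ligand.

She should recover the unfiltered files and compare displacement with and without an inserted tail, as the effect's size here is unknown. The essential repair is to rerun the panel, plus a ligand-free control, from a sequence that stops shortly after helix 8. About 100 models per condition is a reasonable target. That helix should remain folded, and a second cut a few residues away should give similar distributions.

She can then compare compounds against active and inactive crystal structures. Surviving differences may still reflect training bias, so they need support from a conformational sensor or recruitment assay.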